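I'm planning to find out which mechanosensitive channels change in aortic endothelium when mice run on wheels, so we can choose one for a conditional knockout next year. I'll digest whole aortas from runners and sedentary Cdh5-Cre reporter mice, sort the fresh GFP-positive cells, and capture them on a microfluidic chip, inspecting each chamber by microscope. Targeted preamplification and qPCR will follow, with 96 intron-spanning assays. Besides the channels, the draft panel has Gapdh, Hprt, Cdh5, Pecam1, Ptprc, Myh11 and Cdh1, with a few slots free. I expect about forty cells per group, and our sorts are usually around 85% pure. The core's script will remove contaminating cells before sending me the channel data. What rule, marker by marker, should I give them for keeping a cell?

At 85% purity, you can expect about six contaminants among each forty cells. That leaves only about thirty-four endothelial cells, so wrongly rejecting them matters too, especially if rejection depends on running.

The familiar filter demands both housekeeping genes, the right lineage markers and no trace of the wrong ones. Housekeeping genes earned that role in bulk RNA, where they are always present. In one small, quiescent endothelial cell, Hprt can easily go undetected, and requiring it would favor RNA-rich cells. Gapdh is abundant enough to be a fairer test.

Cdh5 and Pecam1 are also abundant, and targeted preamplification should detect them reliably. Running might shift their levels but is unlikely to switch them off, so simple detection is reasonable. GFP cannot settle identity, because Cdh5-Cre can label blood lineages during development. Some leukocytes also express Pecam1, which makes Ptprc a necessary exclusion.

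Rejecting any trace of Myh11 assumes that everything in a chamber came from the captured cell. Digesting whole aortas releases plenty of smooth muscle RNA, and although sorting and washing should remove most of it, preamplification can reveal the remainder. A real muscle cell should give a strong signal, and microscopy should catch most doublets. Cdh1 is useful for excluding epithelium in organs such as lung, but the aorta has none to exclude.

Tell the core to keep a chamber if it holds one intact cell, Gapdh, Cdh5 and Pecam1 are all detected, Ptprc is undetected, and Myh11 is either undetected or at least five cycles later than Cdh5. Hprt, Cdh1 and the channels should play no part in the decision. As one check, have them return the marker values for every cell, including rejects, so you can confirm that the Myh11 cutoff separates trace from strong signals in both groups before seeing the channels. I am fairly confident in this rule, though the five cycles are a judgment rather than a measured boundary.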